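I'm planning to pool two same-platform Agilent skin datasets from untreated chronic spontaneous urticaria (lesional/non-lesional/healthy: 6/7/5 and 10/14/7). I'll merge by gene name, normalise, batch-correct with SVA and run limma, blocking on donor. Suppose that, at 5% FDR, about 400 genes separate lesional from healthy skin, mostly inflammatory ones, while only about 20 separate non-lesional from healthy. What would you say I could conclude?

The first thing I'd weigh is whether differences between the studies could survive correction and pass for biology. That would need study to track skin group closely, but both datasets contain all three groups in similar proportions, on the same platform. A study offset therefore largely cancels from your contrasts, and what remains is more likely to cost some power than to create 400 mostly inflammatory hits. Keep study and the surrogate variables in the limma design, and check that fold changes agree between datasets.

Donor blocking matters too, because healthy versus patient is a between-person comparison. Fixed donor terms would absorb it, but duplicateCorrelation handles this properly.

You could conclude that lesional skin has a clear inflammatory expression signature, while non-lesional skin is much closer to healthy at the bulk level. The smaller list isn't simply a sample size effect, since you have 21 non-lesional and 16 lesional samples against the same 12 controls. I'd treat the 20 genes as candidates for a subtle background difference, without calling non-lesional skin normal, since small or rare-cell changes could be missed. The lesional signature probably reflects both infiltrating cells and resident cell activation, and your paired lesional versus non-lesional contrast would best define what is specific to the wheal.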